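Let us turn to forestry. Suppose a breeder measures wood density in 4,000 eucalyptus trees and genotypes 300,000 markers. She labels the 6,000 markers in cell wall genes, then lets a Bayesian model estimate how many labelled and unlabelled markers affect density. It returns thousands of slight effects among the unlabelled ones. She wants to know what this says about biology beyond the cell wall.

A hasty report would mistake where the model puts effects for where the causes lie. Weak signals can slip onto linked, unlabelled markers even if every cause is labelled. Sometimes few slip, and sometimes most do, so her effects could be misplaced, real or both. She should simulate density from her own trees' genotypes, at matching heritability, with only labelled causes, then with growing unlabelled shares. She refits replicates and reports whichever scenarios reproduce her counts. If labelled causes suffice, those counts neither demonstrate additional biology nor exclude it.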